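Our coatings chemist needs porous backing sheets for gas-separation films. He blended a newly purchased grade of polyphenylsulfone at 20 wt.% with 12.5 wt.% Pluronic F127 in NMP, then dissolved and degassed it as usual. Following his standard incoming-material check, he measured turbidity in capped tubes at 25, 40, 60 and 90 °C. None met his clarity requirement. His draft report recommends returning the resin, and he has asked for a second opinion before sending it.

The readings do not justify rejecting the resin, because he looked only at temperatures where cloudiness is expected. Blends of 20 wt.% polyphenylsulfone and 10–15 wt.% F127 in NMP become less miscible as they warm. They are already two-phase at 20 °C and remain so up to the solvent's boil, so extending his series upward would add nothing.

The missing test is an excursion into the cold. He should gently remix the stock, cap fresh portions and leave them at about −16 °C, trying one night and also a longer stay. Any that gel should be kept. After a few hours on the bench, still capped, they can be measured with the sample holder at 20–25 °C. The expected outcome is a clear, smoothly flowing liquid, which is metastable but demixes slowly enough to cast.

This behavior has not been established across resin grades, so those tubes are a necessary check. If they clear, he should treat the stock likewise, cast the backings promptly without heat, and keep reading one tube to determine his working window.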